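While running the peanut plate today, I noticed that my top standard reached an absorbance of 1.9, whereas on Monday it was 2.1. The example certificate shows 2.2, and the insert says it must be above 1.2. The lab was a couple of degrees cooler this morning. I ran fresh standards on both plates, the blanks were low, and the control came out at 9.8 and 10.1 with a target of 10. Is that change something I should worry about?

No, that's normal variation between plates, and you can report today's results. A drop from 2.1 to 1.9 is about 10%, and a cooler room can easily account for it, because both antibody binding and colour development slow down a little.

Your standards and samples experienced the same conditions, so running a fresh curve on each plate compensates for the shift. The controls confirm this, with both within 2% of target, and your blanks were low. The 2.2 on the certificate is only an example from the manufacturer's run. The requirement is to exceed 1.2, which you do comfortably.

There's no need to repeat the plate or lengthen the incubation. On cool mornings, just make sure the reagents have fully reached room temperature before you start. It's also worth logging the top standard, control, kit lot and room temperature for each run. I'd only investigate if the signal kept falling towards 1.2 over successive plates or the control moved outside its limits.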